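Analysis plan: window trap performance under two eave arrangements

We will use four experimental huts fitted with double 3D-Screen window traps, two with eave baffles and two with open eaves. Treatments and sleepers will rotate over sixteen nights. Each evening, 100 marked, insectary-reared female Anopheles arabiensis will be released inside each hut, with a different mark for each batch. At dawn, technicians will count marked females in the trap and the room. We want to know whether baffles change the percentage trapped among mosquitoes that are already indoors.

The primary outcome will be the percentage of released females found in the trap.

Percentages can mislead when wild mosquitoes enter on their own and the denominator is whatever is collected. Baffles can then raise the trap's share by about 20 percentage points, with fewer females in the room and no detectable gain in catch. Results differ between labs, so anyone making that comparison should check their own trap and room counts by species. Here, however, we place a known number indoors. Baffles cannot alter that denominator, so a higher percentage necessarily means more females trapped.

The analysis will proceed as follows.

1. For each hut-night, we will record the treatment, hut, sleeper, date, number released, and marked females recovered from the trap and room. Unmarked mosquitoes and those from other batches will be excluded.
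2. We will calculate capture as 100 × marked females trapped / number released. Females that are never recovered will stay in the denominator, since they were available to be caught.
3. We will fit a binomial mixed model to the numbers trapped and not trapped, with treatment, hut and sleeper as fixed effects. Random effects for date and release batch will allow for conditions shared by mosquitoes tested together.
4. We will report the adjusted percentage for each arrangement and the baffled-minus-open difference with its 95% confidence interval, alongside the numbers released and trapped.
5. We will word the conclusion as applying to capture after entry, since an indoor release does not measure how many wild mosquitoes would come in.

An interval wholly above zero will be reported as better capture after entry, and one wholly below zero as worse. Otherwise, we will report no demonstrated difference. We will compare the two arrangements by percentage trapped, as planned.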